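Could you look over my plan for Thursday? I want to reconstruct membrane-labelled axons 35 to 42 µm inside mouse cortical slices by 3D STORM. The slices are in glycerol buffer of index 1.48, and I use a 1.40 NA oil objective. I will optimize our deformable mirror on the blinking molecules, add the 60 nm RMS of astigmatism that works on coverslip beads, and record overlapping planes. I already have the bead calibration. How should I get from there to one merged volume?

What stands out is your coverslip amplitude being used 40 µm deep. Even at index 1.48, higher-order spherical aberration survives correction and rounds the spots, compressing z. Recalibration cannot restore that sensitivity, so increase astigmatism with depth.

Simulate the point spread function at each plane's depth with your indices and NA, refocus, and subtract only the modes your mirror corrects. Add trial amplitudes, fit the spots, and choose the one whose width difference against z matches your bead curve. Apply it after correction, and check with stage steps, scaled for focal shift, before recording.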